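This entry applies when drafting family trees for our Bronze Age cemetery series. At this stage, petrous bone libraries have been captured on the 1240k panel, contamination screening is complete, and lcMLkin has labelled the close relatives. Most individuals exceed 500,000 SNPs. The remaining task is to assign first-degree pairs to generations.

1. Check every pair, because lcMLkin can cluster parent and child with siblings despite good coverage.
2. Above 500,000 SNPs each, impute separately with GLIMPSE and run ancIBD. Segments over 12 cM cover nearly everything for parent and child, but about three quarters for siblings.
3. Plot windowed mismatch rates along chromosomes, because genome averages are identical. Parent and child stay near 0.75 times the unrelated rate, while siblings also show long stretches at 0.5 and 1.
4. Prefer agreeing checks to the label. Otherwise record "type unresolved", since guessing can erase a generation.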